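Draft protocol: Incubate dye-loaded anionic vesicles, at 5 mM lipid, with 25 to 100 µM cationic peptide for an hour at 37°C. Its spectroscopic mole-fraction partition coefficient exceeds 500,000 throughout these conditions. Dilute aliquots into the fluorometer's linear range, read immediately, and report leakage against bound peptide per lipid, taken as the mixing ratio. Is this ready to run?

Comments: Inner filtering would trouble so concentrated a sample, but the dilution deals with it.

Binding is being assumed here without a fresh measurement. That becomes dangerous when much material stays free and the affinity comes from an activity assay, since leakage-derived coefficients can exceed tryptophan-derived ones severalfold.

Here, however, lipid is in great excess. Half binding occurs at the water concentration, 55.3 M, divided by the independently known coefficient, or at most about 0.11 mM lipid. At 5 mM, roughly 98% or more is bound during incubation, so the protocol can run as written.

1. Incubate at 5 mM lipid for the hour.
2. Dilute and read promptly, with the usual peptide-free and detergent controls.
3. Plot leakage against total peptide divided by lipid.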